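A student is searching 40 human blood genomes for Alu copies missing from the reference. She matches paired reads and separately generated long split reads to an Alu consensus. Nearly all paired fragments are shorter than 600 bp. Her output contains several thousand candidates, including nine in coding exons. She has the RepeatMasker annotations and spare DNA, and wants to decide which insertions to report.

Reads can match an Alu consensus without coming from a new insertion, because reference Alus and their relatives, the 7SL RNA loci, match too.

**1. One exon candidate lies 90 bp from a 7SL pseudogene. Should it stay?**

No. She should exclude everything within 200 bp of a 7SLRNA annotation, whatever its support. Masking SINE/Alu overlooks these srpRNA entries, and even one artifact matters among nine coding calls.

**2. Two candidates each lie 300 bp from a reference Alu. One has only pairs, and the other has uniquely anchored long split reads. Which survives?**

Only the split-read call survives. Fragments of extreme length can create false pair calls well beyond a small pad, so pairs need a fragment-length mask, here about 600 bp each way. Outside it, they still need two fragments per side. Split evidence is independent of fragment length, although short split reads would need validation before earning this exemption.

**3. How can she check these widths, which are only starting values?**

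She should plot density against annotation distance for each evidence type, widen until the excess vanishes, and count known insertions lost. She should also run PCR on random calls and, separately, on the remaining exon candidates.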